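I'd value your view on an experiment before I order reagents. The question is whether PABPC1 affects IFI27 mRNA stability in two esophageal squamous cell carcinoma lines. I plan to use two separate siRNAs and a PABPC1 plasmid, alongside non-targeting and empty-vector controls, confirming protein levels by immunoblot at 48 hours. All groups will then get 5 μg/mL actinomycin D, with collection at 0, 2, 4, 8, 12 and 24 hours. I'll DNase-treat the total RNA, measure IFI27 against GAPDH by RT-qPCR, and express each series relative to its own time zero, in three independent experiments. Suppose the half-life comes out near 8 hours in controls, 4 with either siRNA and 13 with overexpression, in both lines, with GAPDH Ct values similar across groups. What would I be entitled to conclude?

Each series is scaled to its own time zero, so different starting levels won't masquerade as different decay rates, and similar GAPDH Ct values argue against the reference creating the gap. Your time points also bracket all three half-lives well.

I do wonder about actinomycin D, since shutting down transcription stresses cells and can alter mRNA turnover. But every group gets the same dose, so a general drug effect would shift all the half-lives together. To create your result, it would have to shorten the half-life with two separate siRNAs and lengthen it with overexpression, in both lines, without PABPC1 normally affecting decay. That's a strained explanation, especially for a protein that protects poly(A) tails. The knockdown difference would also be clear by 4 to 8 hours, before the worst toxicity. The exact hours might differ in untreated cells, but the ordering should hold.

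You could conclude that PABPC1 stabilizes IFI27 mRNA in both lines, with depletion halving its measured half-life and overexpression extending it about 1.6-fold. I'd order the reagents.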